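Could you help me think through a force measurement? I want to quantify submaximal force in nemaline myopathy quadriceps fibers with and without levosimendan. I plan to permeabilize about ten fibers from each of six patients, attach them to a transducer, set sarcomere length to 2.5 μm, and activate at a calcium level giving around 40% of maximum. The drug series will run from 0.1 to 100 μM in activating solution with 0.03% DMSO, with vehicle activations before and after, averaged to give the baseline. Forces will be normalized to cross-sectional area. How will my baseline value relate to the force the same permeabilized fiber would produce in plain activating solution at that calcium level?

Your baseline should be essentially the same as the force in plain activating solution, about 40% of that fiber's maximum, within normal scatter between activations.

The only added ingredient is DMSO, which can depress myofilament force, so the question is whether there is enough to matter. At 0.03% you have roughly 4 mM, whereas appreciable effects on permeabilized fibers generally require concentrations in the percent range, some thirty or more times higher. Even on the steep part of the force–calcium curve, any shift should be too small to resolve. The drug solutions also contain the same amount of solvent, so it is shared by both sides of your levosimendan comparison.

Averaging the vehicle activations before and after the series allows for modest rundown by estimating the force at about the midpoint of the run. Dividing by cross-sectional area scales all of a fiber's readings equally. You can therefore treat that average as the fiber's untreated submaximal force and express each levosimendan response relative to it.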